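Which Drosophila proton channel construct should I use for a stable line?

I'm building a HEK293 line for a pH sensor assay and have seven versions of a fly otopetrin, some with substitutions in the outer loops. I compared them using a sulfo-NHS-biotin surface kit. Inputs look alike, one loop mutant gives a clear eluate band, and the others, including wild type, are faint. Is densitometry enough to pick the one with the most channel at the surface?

Verify that the kit can label your exact constructs before picking one, and switch to confocal colocalization if it can't. The reagent mainly needs reachable extracellular lysines. A channel without them can sit in the plasma membrane and barely appear in the eluate, with perfect input and leakage controls. Your winner might simply be easier to label.

Look at a structure prediction for each version, ignoring lysines that are tucked inside the protein, pressed against the membrane or tied up in salt bridges. Does the winning substitution add or free one? That a single change can unmask a lysine this way is plausible but untested, so check at the bench too. Densitometry is reasonable when exposed lysines exist, none of your mutations disturbs them, and a known surface form of the parent labels far better than an ER-retained form. A mammalian otopetrin is no substitute for that control.

If any condition fails, here is the workflow:

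1. Express every version as a C-terminal mCherry fusion alongside the membrane marker EGFP-CAAX. Add surface-targeted and ER-retained parents as benchmarks.
2. Pick cells without knowing the construct, and capture sections where the perimeter is clear. Use one set of microscope settings and threshold rules throughout.
3. Get each cell's thresholded Manders coefficient, A/B. B is all green intensity above threshold, and A is the part of B in pixels where red also clears threshold.
4. Average within each transfection, then across independent transfections. Cells vary a lot, so size the experiment from your benchmarks' spread. Anything within replicate noise is a draw.
5. Blot purified plasma membranes from the front-runners, relative to Na/K-ATPase. Expect some signal from contaminating organelles, and judge it using the retained parent and an ER marker.

Keep any version that passes both imaging and fractionation, whatever the kit says. Don't trust small imaging differences or take overlap as proof of insertion. Finally, test proton flux before making the line, since surface abundance alone doesn't set activity.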